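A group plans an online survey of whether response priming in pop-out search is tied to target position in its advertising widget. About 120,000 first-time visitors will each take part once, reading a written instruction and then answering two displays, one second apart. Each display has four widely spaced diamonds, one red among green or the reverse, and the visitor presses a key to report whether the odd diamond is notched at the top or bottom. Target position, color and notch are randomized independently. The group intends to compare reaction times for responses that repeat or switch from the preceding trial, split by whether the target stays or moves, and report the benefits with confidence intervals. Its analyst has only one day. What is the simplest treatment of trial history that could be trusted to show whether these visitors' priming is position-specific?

The usual worry with sorting by the preceding trial alone is that older trials leave traces too. A target that has just moved might, for example, be returning to where it was two trials ago. Your visitors see only two displays and take part once, so there are no older trials to model. The written instruction could favor one response, but it cannot predict the randomized transitions.

Color repetition can affect speed and interact with response repetition. Because color is randomized independently, however, it is balanced across your comparisons, and pooling gives a valid average over color repeats and swaps. Unfamiliarity with the task and device delays likewise add noise without favoring a condition.

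A wrong first answer makes notch repetition differ from key repetition, but the ordinary restriction to pairs with both answers correct makes them coincide. Each visitor then supplies one independent reaction time, so no repeated-measures model is needed.

With four equally likely positions, you should have about 120,000 × 1/4 × 1/2 = 15,000 visitors in each stay cell and 120,000 × 3/4 × 1/2 = 45,000 in each move cell, before exclusions. For an illustrative standard deviation of 500 ms, the standard error of the difference between benefits is 500 × √(2/15,000 + 2/45,000), or about 6.7 ms.

Use the two-by-two analysis you planned, on second-display times from correct pairs. Calculate switch minus repeat for staying targets and for moving targets, then report both benefits and their difference with confidence intervals. That difference tests position dependence, while the benefit after a move shows how much priming transfers.

I would tentatively expect a larger benefit when the target stays, and I am very confident that the single preceding trial is all the history your analyst needs.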